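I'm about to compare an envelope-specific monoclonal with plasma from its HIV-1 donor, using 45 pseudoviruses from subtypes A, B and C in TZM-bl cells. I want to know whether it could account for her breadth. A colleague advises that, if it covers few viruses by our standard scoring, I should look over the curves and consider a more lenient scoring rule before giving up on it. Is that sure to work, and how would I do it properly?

With standard scoring, every virus whose curve levels off below 50% inhibition is called resistant, however reproducible the effect. An antibody can thereby appear to have less than half its donor's breadth while acting on nearly all the same viruses.

So yes, scoring at 20% recovers that activity when the curves plateau between 20% and 50%, clearly above background. For CAP248-2B, in the assay you are using, it also brings antibody and plasma into agreement. Other lineages have low plateaus too, but a plasma match is not guaranteed for them, and the following plan tests yours.

1. Titrate the antibody in replicate on all 45 viruses. Include an irrelevant antibody and a few weakly neutralizing ones over the same concentrations, and run the plasma in parallel.

2. Count a virus as plasma-sensitive if the ID50, the dilution that halves infection, lies beyond 1:100.

3. Examine each of those viruses that lacks an antibody IC50. Everything else depends on this step. A curve that is still going up needs higher concentrations. One that sits level above the irrelevant control needs lower concentrations. One that lies on the control stays resistant. One that rises and then holds between 20% and 50%, distinctly above the control, shows activity that IC50 missed.

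4. If you find that last pattern, calculate absolute IC20 across the entire panel. Read where inhibition actually crosses 20%, and check that your software isn't returning 20% of the fitted maximum. Report maximum inhibition, IC50 and IC80 with it. If the curves instead approach full inhibition, stay with IC50.

5. Set aside calls on viruses where the irrelevant antibody also reaches 20%. Confirm that the weak antibodies have not become broad, since that would undermine the cutoff.

6. Cross-tabulate antibody and plasma calls, and calculate Spearman's correlation between IC20 and ID50. Look for extensive overlap and a strong negative relationship.

An antibody that passes probably shares the plasma's dominant specificity, although antibodies against another site could prefer the same strains and do much of the neutralizing. If yours passes, keep it as a candidate and continue mapping the plasma.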